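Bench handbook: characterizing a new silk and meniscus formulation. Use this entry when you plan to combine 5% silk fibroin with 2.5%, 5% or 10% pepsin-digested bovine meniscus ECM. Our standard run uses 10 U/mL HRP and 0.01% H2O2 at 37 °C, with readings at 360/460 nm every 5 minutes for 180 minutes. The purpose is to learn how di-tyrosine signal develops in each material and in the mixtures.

1. Treat ECM alone, at every concentration, with both reagents. Its fluorescence sinks for about ten minutes, a loss invisible to starting baselines and no-peroxide controls.
2. Zero these wells at the trough, so that the subsequent rise shows. This is our working convention, not a validated improvement in accuracy.
3. Log the drop, because re-zeroing hides it.
4. Zero silk-only wells and mixtures at the first reading, to retain early signal.
5. Check each mixture against its components' sum, since additivity isn't guaranteed. Don't interpret shortfalls within the logged drop as inhibition.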